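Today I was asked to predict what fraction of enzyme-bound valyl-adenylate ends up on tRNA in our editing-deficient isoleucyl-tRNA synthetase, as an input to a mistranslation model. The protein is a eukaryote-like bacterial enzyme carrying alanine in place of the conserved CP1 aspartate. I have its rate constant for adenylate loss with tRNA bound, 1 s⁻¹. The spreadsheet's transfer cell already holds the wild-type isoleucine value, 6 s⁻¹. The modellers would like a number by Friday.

The fraction is k(transfer)/[k(transfer) + k(loss)], so my answer depends on that borrowed cell. Keeping it gives 0.86. But this substitution can slow the distant synthetic site, and a third of the wild-type rate would give 0.67, more than doubling the share rejected. Slower transfer is established in just one orthologue, so I will use 2 s⁻¹ only to plan a measurement.

I will load the mutant with valyl-adenylate, mix it with limiting labelled tRNA, and stop samples at 0.35 s and 4.6 s, roughly three and forty wild-type half-lives. Their background-corrected ratio f gives k = −ln(1 − f)/0.35 s. If f is near one half, I will add points at 0.09, 0.17, 0.7 and 1.4 s. Otherwise, I will rescale them to the new half-life.

Then I will fit y = y₀ + A(1 − exp(−kt)) and check the plateau and the effect of doubling the enzyme. Since adenylate loss competes with transfer, I must also include it when extracting the transfer constant. The modellers will get a fraction based on that measured value.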